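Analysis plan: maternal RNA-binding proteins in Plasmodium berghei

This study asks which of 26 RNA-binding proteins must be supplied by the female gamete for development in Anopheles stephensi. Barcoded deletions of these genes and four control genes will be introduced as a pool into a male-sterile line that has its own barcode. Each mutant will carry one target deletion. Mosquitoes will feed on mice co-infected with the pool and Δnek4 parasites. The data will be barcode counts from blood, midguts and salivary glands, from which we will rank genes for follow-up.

**Acceptance of the parent line.** No gene will be ranked until the male-sterile background passes a pilot extending to salivary glands. Ranking directly would assume that this mutation is harmless after fertilization, which neither a known male function nor healthy blood growth guarantees.

For every sample we will compute S = B/(B + T), where B is the background count and T is the sum of target counts. With exactly two barcodes per mutant, S should remain at 0.5. Blood replicates will define the expected scatter. A decline or markedly wider scatter at either mosquito stage will trigger replacement of the line.

Our first choice is Δhap2, because Δmap2 tends to give low, unstable shares in oocysts and sporozoites despite holding at 0.5 in blood. Support for this choice is limited and the mechanism is unconfirmed, so the pilot will decide for our colony. An abnormal share will not be presumed to be a sequencing failure, and hits obtained alongside it will be labeled provisional.

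**Sampling.** Four replicates of about 50 mosquitoes will carry the 30 mutants through a bottleneck of roughly 20 oocysts per insect. Mouse passages will be minimized. Blood will be collected from day 5 after transfection, once selection has removed parasites lacking a target barcode, and at feeding. Midguts and glands will be collected 12 and 21 days after feeding, respectively. Mutants below about 1% of input will be flagged as unreliable.

**Gene scores.** Each target's frequency will be its count divided by T. Its score will be log2 of its mosquito frequency over its frequency in the matching blood meal. Omitting B prevents general inflation when the background declines, although genetic interactions remain.

**Validation and limits.** Controls with established transmission defects must be depleted. A parallel pool in wild-type parasites will test for background interactions in blood, and hits will be retested as clones. Unchanged genes will not be declared dispensable, because paternal alleles can rescue them. Midgut counts measure DNA, so conclusions about sporozoites will require gland counts.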